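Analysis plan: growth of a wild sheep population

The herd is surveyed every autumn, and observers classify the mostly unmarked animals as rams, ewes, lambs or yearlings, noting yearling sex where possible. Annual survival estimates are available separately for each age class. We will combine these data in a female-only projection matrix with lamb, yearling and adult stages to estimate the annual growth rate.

Observers often record yearlings of both sexes as ewes, in an unknown proportion that changes between surveys. Lambs per recorded ewe, applied only to breeders, therefore tends to understate recruitment even when yearlings have their own column. Losing a fifth of the lambs this way can lower estimated annual growth by roughly three percentage points. Steps 2 and 3 remove this bias and must be used together.

1. We will compare yearling female counts with half the previous year's lambs times their subsequent survival, wherever coverage is comparable. Frequent zeros or shortfalls will suggest misclassification, although this evidence is indirect. Similar male and female counts will not clear the data, since both sexes are mistaken for ewes.

2. For each year, we will calculate R = lambs / (ewes + female yearlings + male yearlings + unclassified yearlings). Calling a yearling a ewe leaves this denominator unchanged.

3. We will rebuild that denominator in the model, setting female lambs to 0.5 × R × (A + 2Y). A and Y are adult and yearling females at the same census as those lambs. The 0.5 is the female share of lambs, and the 2 supplies the yearling males absent from the model.

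4. With annual lamb, yearling and adult survivals SL, SY and SA, the top row will be [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], using next autumn's R. The lamb column carries the doubling because its survivors will then be yearlings. This does not imply that they breed.

5. We will confirm that the formula recovers the lambs in a herd of known composition.

If independent data show that surveys encounter the yearling sexes unequally, we will replace 2 with one plus the number of yearling males per yearling female. Missed lambs will remain uncorrected.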